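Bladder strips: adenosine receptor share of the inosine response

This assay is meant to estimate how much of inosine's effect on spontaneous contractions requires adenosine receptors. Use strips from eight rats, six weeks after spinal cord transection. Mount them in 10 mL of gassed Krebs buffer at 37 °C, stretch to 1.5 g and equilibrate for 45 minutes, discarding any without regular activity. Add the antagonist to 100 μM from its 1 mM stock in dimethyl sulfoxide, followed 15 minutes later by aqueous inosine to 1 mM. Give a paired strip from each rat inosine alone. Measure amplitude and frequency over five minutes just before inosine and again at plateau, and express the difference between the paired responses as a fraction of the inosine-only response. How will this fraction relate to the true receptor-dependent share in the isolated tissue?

I'll start with what goes into the bath. Reaching 100 μM from a 1 mM stock is only a tenfold dilution, so I would be adding about 1.1 mL of dimethyl sulfoxide to 10 mL of Krebs. That gives 10% solvent, roughly 1.4 M, against a buffer of about 0.3 osmolar and a customary solvent level near 0.1%. The paired strip gets none.

Could that rival the effect of 1 mM inosine? At a hundred times the usual level, I think it easily could. The solvent initially draws water from the cells, then enters them and disturbs membranes, calcium handling and contraction. I expect substantial depression of spontaneous activity within the 15-minute wait, and the exposure continues throughout the measurement.

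I wonder whether taking the baseline just before inosine rescues this. It would remove a stable, additive offset, but it cannot restore responsiveness. Inosine should dampen spontaneous contractions, and an already quietened strip has little activity left to lose, with small contractions dropping below the counting threshold. As a rough illustration, if inosine lowers amplitude by 0.4 g alone but by only 0.1 g in a solvent-depressed strip, I would calculate 75% receptor dependence even with an inert antagonist. Expressing responses as percentages of baseline helps only if the solvent scales everything proportionally, which I can't assume. Continuing rundown could even be mistaken for an inosine response.

So I expect the fraction most likely to overestimate the receptor-dependent share, and it may be uncalculable if contractions stop. It mixes solvent effects with receptor blockade in a way these pairs cannot separate. I would use 10 μL of a 100 mM stock if solubility allows, or a more potent or water-soluble antagonist, keeping solvent near 0.1%. The paired strip should receive the same vehicle for the same 15 minutes, with stable activity confirmed before inosine.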